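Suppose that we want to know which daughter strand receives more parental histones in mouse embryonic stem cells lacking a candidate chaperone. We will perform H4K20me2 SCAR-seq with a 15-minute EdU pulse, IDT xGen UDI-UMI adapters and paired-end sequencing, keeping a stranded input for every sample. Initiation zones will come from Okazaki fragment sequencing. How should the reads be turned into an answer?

Unequal EdU labelling of the two strands is the familiar concern, but the matched inputs let us account for it.

Less obvious is that the answer is a direction, inferred through several copying steps. If the reads represent the opposite strand from the one assumed, a difference score keeps its size and changes sign, and nothing looks wrong.

Let F and R be the signal whose read 1 maps forward and reverse. Y-adapter geometry suggests (F − R)/(F + R), but xGen UDI-UMI libraries are reported to read out the complement of the nascent strand, for unknown reasons. That formula would then send the histones to the wrong daughter.

After subtracting input, therefore, calculate (R − F)/(R + F), provided that the pipeline has not already swapped strands. Negative scores left of initiation zones and positive scores to their right then mean leading bias. Confirm this by taking H4K20me2 from MCM2-2A cells through the same adapters and analysis. It should strongly favour the leading strand, and a mirrored profile means that the sign is inverted.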